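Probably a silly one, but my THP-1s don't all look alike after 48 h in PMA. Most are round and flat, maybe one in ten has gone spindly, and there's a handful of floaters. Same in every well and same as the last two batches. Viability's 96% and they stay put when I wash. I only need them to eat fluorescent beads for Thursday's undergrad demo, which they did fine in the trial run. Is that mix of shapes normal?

Yes, that's normal. PMA-treated THP-1s don't all spread in the same way, so mostly round, flat cells with some spindly ones and a few floaters is just what you'd expect at 48 hours. With 96% viability, firm attachment and a successful bead trial, there's nothing to fix.

On Thursday, rinse off the floaters gently with warm medium and use the same bead dose and timing as in your trial. The students may enjoy comparing how many beads the round and spindly cells eat.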